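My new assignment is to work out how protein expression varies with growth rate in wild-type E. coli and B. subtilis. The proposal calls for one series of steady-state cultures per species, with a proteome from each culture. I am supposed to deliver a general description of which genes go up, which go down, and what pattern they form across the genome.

One series apiece won't support that description. In both species, slopes often change between datasets, including their direction, and genome-wide patterns vary too. I needn't resolve whether that is noise or biology to know that I need independent datasets and plenty of conditions.

I'll regress log copy fraction on growth rate within each, then compare signs, spreads and genome-wide trends. Any consensus will be labelled as a weighted average of those sources. Where they conflict, I'll show them all, and whatever appears in just one goes down as unconfirmed.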